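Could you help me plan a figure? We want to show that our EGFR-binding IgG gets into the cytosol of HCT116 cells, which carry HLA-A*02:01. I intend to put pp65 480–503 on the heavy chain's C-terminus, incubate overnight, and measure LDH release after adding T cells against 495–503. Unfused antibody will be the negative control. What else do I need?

A quick reading would credit all the extra LDH release to cytosolic entry, although your fusion can sensitize cells from the medium. With native sequence ahead of the epitope and nothing after it, it loads surface HLA-A*02:01 directly. Killing follows even without the receptor or endosomal escape. Unfused antibody contains no epitope, so it cannot expose this.

Build the figure around pp65 480–516, attached at the same position. Its 13-residue native tail shuts off external loading, leaving presentation dependent on delivery and processing. A token extension will fail, because tails below roughly seven residues abolish display. Leave the upstream 15 residues intact too.

Treat parallel wells with the new fusion, an escape-deficient antibody bearing the same insert, unfused antibody, and free 495–503 peptide. Match the antibody doses, incubate at 37 °C, and run your LDH assay. The peptide confirms that the T cells can kill these targets. Claim cytosolic delivery if the 480–516 fusion produces killing and both antibody controls stay at baseline.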